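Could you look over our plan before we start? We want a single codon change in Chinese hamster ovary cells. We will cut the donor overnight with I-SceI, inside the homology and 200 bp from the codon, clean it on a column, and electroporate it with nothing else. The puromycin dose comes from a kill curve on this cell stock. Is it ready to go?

Most people would ask about untransfected survivors, but your kill curve covers that.

I would look instead at when the DNA is opened. A break that helps at the destination can be a liability in transit, probably because free ends are open to degradation. Your donor has to get from cuvette to nucleus in that condition, and there is no chromosomal break to boost targeting. You could end up with sparse plates and no edited clone, and wrongly blame the homology.

With electroporated human fibrosarcoma cells, letting the cell cleave a circular donor gives nearly three times the resistant colonies, and better targeting. Linearization helps in many other systems, so hamster cells need their own pilot.

Compare your preparation with 10 micrograms of circular donor plus 13 micrograms of a plasmid expressing nuclear I-SceI, in 0.8 mL. Include uncut donor without nuclease, and bring every sample to the same DNA mass with empty vector. Plate 500 cells unselected from each, so you can count integration per viable cell. Before that, shift the cut to about 1 kb from your codon, since limited evidence suggests that edits as close as yours are usually lost.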